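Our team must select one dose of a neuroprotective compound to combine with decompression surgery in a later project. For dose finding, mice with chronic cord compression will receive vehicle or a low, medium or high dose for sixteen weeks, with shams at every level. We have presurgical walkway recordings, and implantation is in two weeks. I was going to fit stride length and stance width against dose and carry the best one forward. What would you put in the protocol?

Fit your dose-response curve to swimming and rotarod performance. A dose could preserve motor capacity while raising pain sensitivity, and the resulting short, wide, guarded steps could lead you to discard your most protective treatment.

1. **Track nociception with gait.** Test everyone, shams included, before surgery and at two-week intervals. Let mice settle for an hour, apply a 0.4 g von Frey filament ten times to each paw, and count withdrawals. More than two at baseline excludes a mouse from pain analyses. Take the mean of three tail flick latencies as well, because heat sensitivity can diverge weeks earlier.

2. **Swim them at the endpoint.** Water removes most paw loading. Film at 25–30°C and compute speed = distance/time, discarding segments with pauses or wall contact.

3. **Hold rotarod back until the endpoint.** Repeated training might rehabilitate the mice, though that is only a precaution. Train at low speed for 30 minutes on each of five days. Average three runs accelerating from 3.5 to 35 rpm, with a 500-second limit. If every sham hits the limit, use sham swim speeds to look for drug effects unrelated to compression.

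4. **Verify the sensory difference.** Weak mice may simply withdraw less. If feasible, stimulate the sural nerve under anesthesia with increasing currents and record lumbar dorsal horn field potentials. Examine thresholds and amplitudes, since only amplitude may differ.

5. **Rank doses against their own shams.** Use the two performance tests, and present gait and pain separately. Bad gait with poor performance supports motor loss. Bad gait with better performance and hypersensitivity suggests guarding, and gait changes before the expected motor onset are also suspicious. Weigh any added pain as an adverse effect when choosing.

The supporting evidence is slim, comes from female mice, and only infers that pain alters gait. Check by repeating walkway runs under a non-sedating analgesic. Gait can still inform your choice if sensitivity is comparable across doses and both performance tests agree with it.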